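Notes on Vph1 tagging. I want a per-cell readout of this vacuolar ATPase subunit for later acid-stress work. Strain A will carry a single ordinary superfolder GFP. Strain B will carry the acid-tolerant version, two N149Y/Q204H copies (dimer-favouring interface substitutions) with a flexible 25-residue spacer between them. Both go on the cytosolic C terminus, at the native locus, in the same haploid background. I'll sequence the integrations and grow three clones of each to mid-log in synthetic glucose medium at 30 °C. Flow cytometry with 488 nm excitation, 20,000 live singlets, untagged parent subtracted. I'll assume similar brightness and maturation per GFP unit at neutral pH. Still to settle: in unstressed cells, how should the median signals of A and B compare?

If the ratio misled you despite correct sequences and agreeing clones, the unseen step would probably be B's tag changing how much Vph1 the cell holds. Its dimer-favouring surfaces could pair with neighbouring tags, linking V-ATPases on the vacuolar membrane, and flow cytometry would not reveal that.

However, each GFP already has a partner on a 25-residue tether, long enough to permit internal pairing and giving a roughly millimolar effective concentration. That partner is available from synthesis onward, and each V-ATPase carries only one Vph1, so internal pairing should dominate. Even some bridging would leave the same number of fluorophores in the cell. To erase a twofold difference, it would have to halve Vph1 abundance or fluorescence, which seems unlikely.

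Acid quenching could also favour B if the tags faced the vacuolar lumen. Yours face the cytosol, which is near neutral in growing, glucose-fed cells. Only the small fraction delivered inside for degradation should be affected, provided cells do not sit starving before measurement.

I would expect B's background-subtracted median to be about twice A's, because it carries two fluorophores per Vph1 under your equal-brightness assumption. A modest shortfall would be unsurprising. Use each strain's own unstressed signal as its baseline for the acid work.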